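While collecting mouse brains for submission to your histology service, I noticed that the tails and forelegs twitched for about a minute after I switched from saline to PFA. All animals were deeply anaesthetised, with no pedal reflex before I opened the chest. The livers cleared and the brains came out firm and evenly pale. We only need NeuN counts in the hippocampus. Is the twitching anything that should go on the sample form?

No, that twitching is normal and doesn't need to go on the form. Formaldehyde reaching nerves and muscles that are still excitable makes them contract, and these fixation tremors are commonly taken as a sign that the fixative is circulating well. In deeply anaesthetised mice with no pedal reflex, movement that starts on the switch to PFA doesn't indicate awareness. Cleared livers and firm, evenly pale brains also point to good perfusions.

What the histology service will find useful is the PFA concentration, the post-fixation time and the solution the brains are in now. Keep post-fixation the same for all animals, typically overnight to 24 hours at 4 °C, because prolonged fixation can weaken NeuN staining. You can submit them as planned.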